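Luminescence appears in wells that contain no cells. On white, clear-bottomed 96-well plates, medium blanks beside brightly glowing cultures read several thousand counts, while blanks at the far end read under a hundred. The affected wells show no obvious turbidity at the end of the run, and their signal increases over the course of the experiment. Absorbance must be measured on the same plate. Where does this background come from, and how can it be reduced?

This is almost certainly optical crosstalk. Light from bright wells travels through the continuous clear base, and partly through the white walls, so neighbouring blanks rise as the cultures brighten.

To confirm it, move medium from an affected blank to an empty plate and read it. Crosstalk disappears, whereas contaminating luminous cells, which can glow without visible turbidity, carry the signal with them.

The best fix that preserves absorbance readings is a black-walled, clear-bottomed plate. Expect roughly tenfold less signal, which bright cultures can usually spare. Read luminescence from the top, with the correct plate definition, the optics close to the plate and a crosstalk aperture if available. Lids also spread light, so read without one where practical. Lowering the gain will not change the proportion that leaks.

If you need the sensitivity of white plates, leave one or two empty wells between bright and dim samples, and keep blanks well away from both. For endpoint assays, you can measure absorbance first and then transfer samples to a solid white plate.

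To correct what remains, read one bright well surrounded by medium and calculate the fraction reaching each neighbour, including diagonals. Use those fractions to subtract spillover at each time point. Use only distant blanks for ordinary background subtraction, since adjacent ones will overcorrect dim samples.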